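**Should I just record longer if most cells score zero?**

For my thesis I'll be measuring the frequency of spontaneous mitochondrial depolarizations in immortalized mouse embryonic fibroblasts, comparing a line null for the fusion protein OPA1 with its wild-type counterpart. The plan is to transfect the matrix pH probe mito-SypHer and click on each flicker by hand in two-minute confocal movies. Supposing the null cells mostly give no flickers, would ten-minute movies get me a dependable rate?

**Accepted answer**

Longer movies would give you a more precise rate of pH flashes, which could still be far below the rate you want. OPA1-null mouse embryonic fibroblasts keep depolarizing at about the wild-type frequency, but very few of those events produce a detectable flash. Extra minutes won't recover the rest. The picture isn't uniform across labs, so establish it for your pair of lines.

Spend the time on a second channel. Add TMRM, which reports membrane potential, at 20 nM, and capture it (561 nm) with SypHer (488 nm) every second at 37°C. Do your clicking on the TMRM movie, choosing sudden dimmings that reverse, exceed the noise and aren't focus drift. After a few dozen per genotype, open SypHer and note which ones have a matching rise within a frame.

If TMRM events are rare too, make sure the dye loaded and the mitochondria are polarized before believing it. In your thesis, give each line's TMRM events per cell per minute next to the share that flashed.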